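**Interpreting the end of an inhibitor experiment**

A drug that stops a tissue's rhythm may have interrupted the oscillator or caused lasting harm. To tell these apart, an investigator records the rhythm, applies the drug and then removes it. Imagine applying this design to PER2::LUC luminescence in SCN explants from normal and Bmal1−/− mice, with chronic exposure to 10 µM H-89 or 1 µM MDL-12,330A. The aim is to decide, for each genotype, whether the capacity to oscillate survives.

The normal tissue cannot serve as a timer for the mutant. Wild-type explants recover from either inhibitor immediately on washout, but Bmal1−/− explants usually begin oscillating only after the medium has been replaced a second time. Although this difference has been observed qualitatively and not quantified, it should shape the protocol, because a mutant that looks lastingly suppressed after one change can still restart.

The first washout is performed by lifting the membrane insert into a new dish of fresh, drug-free recording medium. Recording continues, and every mutant that remains arrhythmic is transferred again in the same way. In the absence of an established interval, three to seven days between transfers is a reasonable starting point. Why the mutants lag is unknown, but a second wash with continued recording serves whether they need the wash or only the time.

Recovery is judged by fitting the baseline and identifying successive peaks. A stable 24-hour period is not required, since untreated mutant intervals vary widely around an average of about 18 hours. The verdict on a flat mutant should be made only after the second transfer and about another week of recording.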